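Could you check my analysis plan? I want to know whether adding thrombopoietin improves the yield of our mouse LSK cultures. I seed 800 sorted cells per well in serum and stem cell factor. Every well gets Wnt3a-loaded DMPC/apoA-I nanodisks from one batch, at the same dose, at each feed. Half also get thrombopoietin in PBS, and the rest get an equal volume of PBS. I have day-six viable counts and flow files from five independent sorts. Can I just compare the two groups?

Yes, a direct paired comparison answers your question. Nanodisks complicate attribution when one group receives them and its control does not, because the particles themselves can increase total and LSK numbers, and that growth gets credited to their cargo. Your wells all receive the same disks on the same schedule. They are part of the base medium, and thrombopoietin is the only thing that differs. You need no additional group.

1. Apply consistent gates to both groups within each sort. Select single, viable cells, then lineage-negative cells, then those positive for both Sca-1 and c-Kit.

2. Express LSK cells as a fraction of all viable cells. Check that your software has not exported the percentage of the lineage-negative parent gate.

3. Multiply that fraction by the well's viable count to obtain its absolute LSK number. A cytokine can lower the percentage while raising the number if other cells accumulate faster.

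4. Average the replicate wells for each condition within a sort. Wells from the same sort are technical replicates, so your sample size is five.

5. Divide the thrombopoietin mean by the PBS mean for each sort, once for total cells and once for LSK cells.

6. Take the logarithms of the five ratios and calculate their mean and its 95% confidence interval, using a t distribution with four degrees of freedom. Transform back to obtain the geometric mean fold change and its interval.

7. Plot both counts with lines joining the paired conditions, so readers can see how consistently the sorts responded.

If the LSK interval lies above one, report that thrombopoietin improves LSK yield in your disk-containing medium. Describe the cells by their surface phenotype, since a claim about functional stem cells would require transplantation.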